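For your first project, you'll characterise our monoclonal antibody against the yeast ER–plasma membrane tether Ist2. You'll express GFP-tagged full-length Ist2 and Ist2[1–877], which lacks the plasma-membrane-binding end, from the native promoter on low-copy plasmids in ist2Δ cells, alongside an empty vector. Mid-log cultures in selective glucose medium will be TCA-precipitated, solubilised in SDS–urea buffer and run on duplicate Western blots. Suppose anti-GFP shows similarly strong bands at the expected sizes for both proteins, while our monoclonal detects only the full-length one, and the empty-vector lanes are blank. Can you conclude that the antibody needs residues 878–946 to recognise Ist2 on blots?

I need to work out whether the truncated protein could be missing from the monoclonal blot for some reason other than the loss of those residues. The simplest explanation would be poor expression, degradation or poor extraction, all plausible for a multipass membrane protein. But anti-GFP shows similarly strong bands at the expected sizes from the same samples, so both proteins are present, solubilised and transferable. A transfer fault confined to one lane of the duplicate is possible in principle, but I have no reason to suspect one.

Could the monoclonal be seeing something else? The blank empty-vector lane in ist2Δ cells ties its signal to the construct, and there is no endogenous Ist2 to confuse things. If it recognised GFP, it would detect both fusions.

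Removing the plasma-membrane-binding end will change where Ist2 sits in the cell, which could affect antibody access in immunofluorescence. After TCA precipitation and SDS–urea treatment, though, membrane contacts, binding partners and native folding are essentially gone, so masking is not a persuasive explanation on a blot. For the same reason, I wouldn't expect the GFP tag to hide a neighbouring epitope in just one construct.

That leaves the scope of the claim. The epitope could lie wholly within 878–946 or straddle the truncation point. Less plausibly, it could involve a modification elsewhere that depends on the tail. In each case the antibody would still need those residues to recognise Ist2 made in these cells. I would need more evidence to say that the segment is sufficient for binding or contains the entire epitope, but I am only claiming that it is required.

So yes, with that result I can conclude that the antibody needs residues 878–946 to recognise Ist2 on blots. The controls leave little risk of an artefact, and I would run the experiment as designed.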